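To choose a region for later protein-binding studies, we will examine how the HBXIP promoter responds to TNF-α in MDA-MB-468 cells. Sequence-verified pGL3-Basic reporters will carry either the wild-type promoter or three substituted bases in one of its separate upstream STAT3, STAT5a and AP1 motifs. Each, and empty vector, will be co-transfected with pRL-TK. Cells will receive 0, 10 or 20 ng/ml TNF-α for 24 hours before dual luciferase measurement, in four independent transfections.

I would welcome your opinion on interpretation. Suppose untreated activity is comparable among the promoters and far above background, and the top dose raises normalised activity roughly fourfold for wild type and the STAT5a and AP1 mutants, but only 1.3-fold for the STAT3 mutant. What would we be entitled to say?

The size of the effect is the starting point. Wild type gains three baseline units of activity and the STAT3 mutant gains 0.3, so the substitution removes about 90% of the induced increment. Because untreated activities are comparable and far above background, neither a dead promoter nor a raised baseline explains the difference.

One concern is that any alteration of this promoter might spoil induction. However, three-base substitutions preserve spacing, and equivalent changes at two other motifs leave the fourfold response intact. General fragility would have impaired those constructs too, so the loss is specific to the position.

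A second concern is that TNF-α might alter Renilla expression. A twofold fall would double every apparent induction, but it would do so for all constructs. Producing this contrast would require a roughly threefold Renilla difference confined to the STAT3 mutant wells, which is implausible with a shared control plasmid and would be visible in the raw counts.

Depletion or saturation also deserves an estimate. At 20 ng/ml, TNF-α trimer is about 0.4 nM, or roughly a million molecules per cell for 100,000 cells in 0.5 ml, against receptors numbering in the thousands. Ligand is unlikely to run out, and any receptor saturation would merely make the two doses look alike. Signalling takes minutes to hours and firefly luciferase turns over in a few hours, so 24 hours measures a sustained, possibly indirect response, equally for every construct.

The justified conclusion is that the sequence at the predicted STAT3 motif is required for most of the TNF-α response of this reporter in MDA-MB-468 cells, whereas the tested STAT5a and AP1 motifs are individually dispensable. That region is the right choice for binding studies. Whether STAT3 itself occupies it is the question for those studies, using chromatin immunoprecipitation or a supershift assay with wild-type and mutant probes.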